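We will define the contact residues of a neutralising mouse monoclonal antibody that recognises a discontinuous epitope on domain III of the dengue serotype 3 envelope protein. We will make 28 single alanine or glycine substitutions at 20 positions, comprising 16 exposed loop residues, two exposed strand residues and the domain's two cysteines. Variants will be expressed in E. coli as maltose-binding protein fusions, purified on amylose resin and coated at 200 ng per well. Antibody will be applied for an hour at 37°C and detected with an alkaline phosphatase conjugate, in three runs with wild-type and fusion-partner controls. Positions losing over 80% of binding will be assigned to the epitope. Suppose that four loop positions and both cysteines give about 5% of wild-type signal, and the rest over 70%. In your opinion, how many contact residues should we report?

The proposed threshold would assign six positions to the epitope, but loss of binding can mean either that a contact has been removed or that the domain no longer folds. This distinction matters particularly for an antibody that recognises a discontinuous epitope.

The two cysteines form the single disulfide bond of domain III, which stabilises its native fold. Replacing either breaks that same bond and is expected to abolish binding by conformation-dependent antibodies wherever on the domain they bind. Their matching fall to 5% is just what this predicts, and gives no evidence that the antibody touches them. Recovery on amylose resin does not establish correct folding of domain III, because it depends only on the maltose-binding partner.

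The four loop positions are different. They are exposed, and substitutions at the other 14 exposed positions retain over 70% of binding, so the domain generally tolerates surface changes. Specific loss of antibody interactions is the most reasonable reading for these four, especially if they cluster on the structure. Retained binding by a conformation-dependent antibody to a separate site would strengthen that assignment, and the cysteine variants would serve as useful misfolded controls.

The assignment rule should be amended to exclude structural residues. Report four contact residues, the loop positions, as inferred from mutagenesis, and list the two cysteines separately as required for the conformation of the epitope.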